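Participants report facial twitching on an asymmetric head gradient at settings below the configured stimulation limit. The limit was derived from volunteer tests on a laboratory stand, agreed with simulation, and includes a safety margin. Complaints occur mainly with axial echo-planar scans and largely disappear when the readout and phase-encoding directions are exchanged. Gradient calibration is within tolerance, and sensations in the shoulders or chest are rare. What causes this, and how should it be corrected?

The likeliest cause is that the stand tests overestimated the threshold on the left-right axis, which can stimulate the face in an asymmetric coil. That threshold can rise steeply as the head moves footward, and with age, so stand volunteers who lay further out or were older than your participants would give too generous a limit, even if the other axes hold. Exchanging directions helps because it moves the rapidly switched readout to another axis. Simulation can share the same error.

For now, use the exchanged directions. Otherwise, reduce the readout slew rate until twitching stops, which may take more than 20%. Then check the following:

1. Compare ages, and head depth, height and tilt in both setups. In the scanner, measure the glabella's offset from isocentre on localizers. Moving the head footward may help, but beyond about 2 cm image quality can suffer.
2. Confirm that each physical axis has its own limit assigned correctly. Swapped X and Y labels would pass gradient calibration.
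3. Compare the test waveforms with the actual echo-planar train, including rise time, duration, simultaneous axes, and peak versus peak-to-peak units. Refit the model if these differ, since short bursts give higher thresholds.

Whichever you find, remeasure thresholds in the installed system under ethics approval, left-right first, at several rise times. Use 20 to 30 people across realistic head sizes and ages, including young adults, with the actual RF coil and padding at the deepest insertion used. How much position and age explain is uncertain, so repeat at 2 and 4 cm footward to check your coil's sensitivity. Have the manufacturer update the limit for the intended ages and deepest position, with a margin for sensitive people, since half feel stimulation at the median threshold.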